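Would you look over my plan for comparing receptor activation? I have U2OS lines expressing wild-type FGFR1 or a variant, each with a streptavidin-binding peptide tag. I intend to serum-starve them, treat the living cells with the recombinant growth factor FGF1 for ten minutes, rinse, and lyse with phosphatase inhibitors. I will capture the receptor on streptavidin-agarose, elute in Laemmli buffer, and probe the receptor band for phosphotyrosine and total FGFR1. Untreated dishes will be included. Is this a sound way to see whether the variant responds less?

Yes, your design answers that question. The combination of FGF1 and streptavidin-agarose causes trouble when recovered FGF1 is used to measure receptor binding. Recombinant FGF1 binds strongly to those beads themselves, so the ligand in the eluate can overstate what the receptor held.

Your readout is phosphorylation of the receptor band. FGF1 acts on living cells before any resin is present, and the beads serve only to collect the receptor. Any ligand carried through would run far below FGFR1 on the gel and contribute nothing to that band.

1. Starve and stimulate both lines in parallel, with the same FGF1 dose and timing.
2. Lyse on ice with your phosphatase inhibitors, and capture from equal amounts of lysate protein.
3. Image the phosphotyrosine and total FGFR1 signals within their linear ranges.
4. Divide phosphotyrosine by total receptor in each lane.
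5. Compare the rise over untreated cells between the two lines, across independent repeats.

Keep FGF1 as the stimulus and streptavidin-agarose for capture, and run the experiment as you have written it.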